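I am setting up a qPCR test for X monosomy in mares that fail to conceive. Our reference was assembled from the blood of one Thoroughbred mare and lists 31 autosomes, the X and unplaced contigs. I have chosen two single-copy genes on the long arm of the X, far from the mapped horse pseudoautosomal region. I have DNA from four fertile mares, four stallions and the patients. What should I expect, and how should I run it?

Chromosome labels need extra scrutiny when an assembly comes from a male, because pieces of his Y can be built into the X or an autosome, and a supposed X target may then be missing from females. Your reference came from a mare, so there was no Y to misplace. You can use the coordinates as they stand, without first sequencing both sexes to look for such blocks.

1. Design primers giving products of about 80–150 bp for both X genes and for a two-copy autosomal reference gene. Search them against the genome for second matches, and avoid known variants.

2. Run a five-point dilution series for each pair. Accept efficiencies of 90–110% that are closely matched between assays, with a single melt peak.

3. Run every animal in triplicate with equal DNA input, such as 10 ng per well. Put no-template controls, fertile mares and stallions on each plate.

4. For each X gene, calculate ΔCt = Ct(X gene) − Ct(reference). Subtract the mean ΔCt of the fertile mares to obtain ΔΔCt. With near-ideal efficiency, X copy number = 2 × 2^(−ΔΔCt).

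5. Inspect the controls first. Fertile mares should give two copies. Stallions should give one, with a normalised Ct about one cycle later. The groups must separate cleanly before you score any patient.

6. Read the patients against those groups. A mare with X monosomy should resemble the stallions at both genes. Repeat any sample in which the genes disagree, since a variant under a primer or a local copy-number change could be responsible.

7. Confirm low or intermediate results by karyotyping. Intermediate values may reflect mosaicism, and a normal blood result cannot exclude a small population of cells with one X.

Your two targets are sensible choices, so go ahead and order the primers.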